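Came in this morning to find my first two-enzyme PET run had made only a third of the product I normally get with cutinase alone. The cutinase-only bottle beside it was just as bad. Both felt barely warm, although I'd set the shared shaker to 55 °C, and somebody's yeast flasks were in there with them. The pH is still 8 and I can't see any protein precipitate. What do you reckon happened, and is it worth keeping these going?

I'd bet somebody turned the shaker down to 30 °C for their yeast. That would slow both bottles sharply, so this run says little about your second enzyme. Check the setpoint and ask the flasks' owner. If it still reads 55 °C, suspect the heater and check with a thermometer in water.

Keep them going, since the enzymes should be unharmed. Sample both now, move them to a verified 55 °C shaker or stirred bath, and sample again two and four hours after they warm up. If the rate doesn't recover, add fresh cutinase to a portion to test for lost activity.

Repeat the run for a proper comparison, and tape your name, temperature and finish time to the shaker.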